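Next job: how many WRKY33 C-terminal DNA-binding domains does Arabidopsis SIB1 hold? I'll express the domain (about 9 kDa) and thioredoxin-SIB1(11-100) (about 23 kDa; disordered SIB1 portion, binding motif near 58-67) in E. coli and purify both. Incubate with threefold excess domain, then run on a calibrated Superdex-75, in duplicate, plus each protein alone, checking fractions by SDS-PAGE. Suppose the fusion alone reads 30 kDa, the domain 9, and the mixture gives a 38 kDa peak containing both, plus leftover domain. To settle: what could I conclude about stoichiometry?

Gel filtration separates by hydrodynamic size, so a partly disordered 23 kDa fusion can reasonably read as 30 kDa. The useful measure is its shift on binding. One domain should bring it to roughly 39 kDa and two to roughly 48 kDa, although apparent masses are only approximately additive. A Superdex-75 can distinguish those positions.

Could thioredoxin be hiding a second site? It would have to crowd the binding region, but nearly fifty disordered SIB1 residues separate it from the motif, giving a 9 kDa partner ample room. Its contribution to size is also present in both runs, so it largely cancels.

The observed increase of 8 kDa matches one domain. SDS-PAGE confirms that both proteins are in the shifted peak, and the threefold excess, with free domain left over, shows that supply was not limiting. With duplicates agreeing, I would conclude that SIB1(11-100) forms a stable 1:1 complex with the WRKY33 C-terminal domain, consistent with its single binding motif.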